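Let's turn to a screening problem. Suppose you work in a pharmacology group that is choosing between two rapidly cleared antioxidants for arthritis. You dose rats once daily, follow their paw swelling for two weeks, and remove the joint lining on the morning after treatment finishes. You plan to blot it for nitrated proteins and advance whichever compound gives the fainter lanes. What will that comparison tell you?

Possibly very little, because nitration can come back between doses. With tempol in inflamed mouse skin, the lanes fade within thirty minutes and are dark again a day later, although inflammation has eased. Both your candidates could work and still look like vehicle.

So start your clock at the injection. We can't assume that joints or new compounds follow the same schedule, so first sample each drug and its vehicle at half an hour, a few hours, and immediately before redosing. Then test each where it suppresses the signal, and always quote that interval.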